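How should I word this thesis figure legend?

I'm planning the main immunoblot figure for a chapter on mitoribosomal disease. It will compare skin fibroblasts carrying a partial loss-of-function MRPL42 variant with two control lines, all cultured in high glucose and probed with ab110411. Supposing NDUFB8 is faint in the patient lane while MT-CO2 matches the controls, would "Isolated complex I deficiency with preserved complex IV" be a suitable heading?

That heading would mislabel a combined deficiency. MRPL42-deficient fibroblasts have deficient complex IV despite normal-looking MT-CO2, and your cocktail tests no other subunit of that complex. Add a panel for nuclear-encoded COX4, which does fall in these cells, and another for complex IV enzyme activity. Blot the same lysates on a second membrane, because COX4 and NDUFB8 migrate close together. Plot patient-to-control ratios from linear-range signals normalized to total protein. If COX4 and activity are down, write "Combined complex I and IV deficiency despite a normal MT-CO2 band."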